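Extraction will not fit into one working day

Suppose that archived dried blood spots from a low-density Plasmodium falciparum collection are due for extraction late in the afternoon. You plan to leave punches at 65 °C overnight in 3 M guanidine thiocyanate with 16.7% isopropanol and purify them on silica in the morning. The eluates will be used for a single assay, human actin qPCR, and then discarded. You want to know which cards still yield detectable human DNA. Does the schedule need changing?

The schedule is suitable. Overnight heating in this buffer causes trouble when the aim is to detect scarce *P. falciparum*. In laboratory-made spots of one cultured strain, it leaves parasite DNA undetectable while actin improves, producing believable false negatives. Work of that kind calls for one or two hours of lysis.

Here, the only target is human actin, and no conclusion about infection will be drawn from the eluates. Overnight lysis works for that target and gives a better actin signal than a one-hour incubation. The presence of parasites on the cards does not alter this, so there is no need to shorten the incubation or compare lysis times.

Include your usual extraction blank and a spot known to yield human DNA. If the blank amplifies, investigate contamination. If the known spot fails, check the buffer, purification and PCR. If a single card fails while the controls behave, repeat it from another punch before judging it.

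Start the incubation this afternoon, purify in the morning, and score the actin results as usual.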